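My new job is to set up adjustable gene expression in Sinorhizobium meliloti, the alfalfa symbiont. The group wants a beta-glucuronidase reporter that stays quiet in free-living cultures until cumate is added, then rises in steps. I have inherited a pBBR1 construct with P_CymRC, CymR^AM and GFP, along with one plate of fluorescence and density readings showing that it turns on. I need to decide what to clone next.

The natural first move is to put the enzyme straight into the working plasmid. But turning on says little about staying off. In E. coli and Burkholderia, the S110G and A171V changes in CymR^AM make pBBR1 circuits leakier and shorten their graded range. Both effects would work against us.

My lead candidate will therefore retain P_CymRC and the codon-optimized repressor gene, with Ser110 and Ala171 both restored. The evidence for that design covers only one backbone in two species, so I must compare it with the evolved and canonical circuits in Sinorhizobium, on identical backbones. I also need to check whether our strain degrades cumate.

I will begin with a solvent control and roughly 2 to 200 µM, extending upward until output levels off. For each well I will calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600), then judge leak, ceiling and graded span individually. An unexpected order would call for residue swaps in both directions.

Finally, I will examine uninduced cells by western blot and compare their glucuronidase activity with an enzyme-free strain, because GFP can miss meaningful leak.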